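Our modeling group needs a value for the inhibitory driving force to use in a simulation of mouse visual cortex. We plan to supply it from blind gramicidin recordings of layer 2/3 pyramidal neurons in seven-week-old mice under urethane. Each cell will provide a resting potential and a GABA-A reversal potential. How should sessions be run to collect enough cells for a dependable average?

1. Use fresh gramicidin at 80 μg/mL in solution warmed to 37 °C. With this mix, successful patches reach a series resistance near 50 MΩ within 10 minutes.
2. Time from gigaseal, and record once resistance stabilizes below 100 MΩ, because the model's input depends on steady access.
3. Protect your cell count. Waiting 30–60 minutes, as in slices, probably wastes time, although slow patches might just be abandoned or lost before maturing. Restarting is workable but not proven better. Replace any pipette still above 100 MΩ at 10 minutes.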